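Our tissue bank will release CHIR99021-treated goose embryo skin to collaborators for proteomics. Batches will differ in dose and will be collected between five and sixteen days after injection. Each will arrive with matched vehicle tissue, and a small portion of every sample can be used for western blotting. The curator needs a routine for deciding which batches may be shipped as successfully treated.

1. Blot treated and vehicle replicates for β-catenin and total GSK3β at each dose and time before setting release criteria. The expected pattern differs across this collection window.
2. Divide each signal by β-actin, and check actin against a total-protein stain in case it has moved too. Never normalize to GSK3β, because treatment changes it.
3. Record GSK3β without setting a release limit. It is reduced from four to twelve days after dosing, for unknown reasons, and later recovers or overshoots. Requiring either a match or a decrease can hold back good tissue.
4. Try increased β-catenin as the release test, since inhibiting GSK3 spares it from destruction. Confirm that the increase exceeds the variation among vehicle replicates.
5. If that is unclear, probe LEF1 and c-Myc, which also rise in treated goose skin.
6. Supply both bands with any phospho-Ser9/total ratio, because a shrinking total inflates it. Do not base release on Ser9.
7. Ship batches that show a clear downstream response with comparable loading, regardless of their GSK3β level.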